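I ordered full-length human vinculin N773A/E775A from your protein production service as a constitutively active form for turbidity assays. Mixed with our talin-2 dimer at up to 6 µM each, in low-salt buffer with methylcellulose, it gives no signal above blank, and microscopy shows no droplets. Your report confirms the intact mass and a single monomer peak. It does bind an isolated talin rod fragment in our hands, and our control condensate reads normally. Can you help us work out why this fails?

The likeliest explanation is that N773A/E775A is still too closed to condense autoinhibited talin-2. The mass, monomer peak and rod fragment binding all suggest the protein is sound. However, vinculin's head holds its tail through two contacts, and this mutant weakens only one. That can allow binding to a fragment without linking full-length talin into a network.

Order full-length vinculin with K944Q, R945Q and K1061Q added to N773A/E775A, which disrupts both contacts. Premix with talin at 1 to 6 µM each in 50 mM KCl, pH 7.5, with 0.25% methylcellulose. Image on passivated glass over an hour, with each protein alone as a control. The requirement may differ in other buffers, so run your current mutant alongside.

Meanwhile, check the talin by SDS-PAGE, since clipping can remove its C-terminal dimerisation helix, and calculate the final salt, including carryover from both stocks.

To use your current vinculin, open the talin with excess integrin β1D tail peptide or membranes containing 5 to 10% PIP2. Liposomes scatter light, so use microscopy for those.

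If the new mutant also fails, run a pull-down in assay buffer without methylcellulose, comparing full-length talin with the rod fragment. Vinculin D1 (residues 1 to 258) is a useful binding control, but will not make droplets. If only the fragment binds, try talin-2 E1772A, which has weakened autoinhibition, or preincubate the concentrated proteins at 300 to 500 mM salt before diluting. If full-length talin binds, you may be below the phase boundary. Screen 25 to 150 mM salt with one to three vinculins per talin chain, and try 2 to 5% PEG in place of methylcellulose.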